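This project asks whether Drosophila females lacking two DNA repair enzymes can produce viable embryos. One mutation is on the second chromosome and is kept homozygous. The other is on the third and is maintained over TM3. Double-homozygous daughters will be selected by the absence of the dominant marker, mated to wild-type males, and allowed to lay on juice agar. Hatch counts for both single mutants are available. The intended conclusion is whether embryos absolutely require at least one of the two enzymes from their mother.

The conventional analysis would score daughters from this one stock and treat zero hatching as a property of their genotype. Its flaw is that all those daughters share a parental balancer, whose influence cannot be detected by collecting more eggs. In certain C. elegans double mutants, the balancer used in the parents can make the difference between no survivors and a sizable minority. The cause is unknown and the evidence limited, and we do not assume that TM3 behaves likewise. We will test it.

1. We will calculate hatched eggs over total eggs for first-generation homozygous females and compare this with the product of the single-mutant rates, each normalized to wild type.
2. If nothing hatches, we will rederive the genotype by balancing the second-chromosome mutation over CyO instead, or by genotyping offspring of unbalanced heterozygotes.
3. Until then, we will report only that TM3-derived females gave no hatching and that the balancer may contribute.
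4. If the routes disagree, we will report both, favoring the one supported by a second allele and by attempts to maintain a genotyped, unbalanced line.

Agreement on zero would support an absolute requirement.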